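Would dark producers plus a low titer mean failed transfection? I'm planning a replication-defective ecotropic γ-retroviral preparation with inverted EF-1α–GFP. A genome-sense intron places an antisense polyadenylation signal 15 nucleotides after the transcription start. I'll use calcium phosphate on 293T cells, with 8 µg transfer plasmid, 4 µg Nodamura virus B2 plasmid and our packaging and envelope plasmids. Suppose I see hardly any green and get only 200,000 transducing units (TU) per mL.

Best answer: Notice that your construct designs out a problem that your recipe still compensates for. A compensation can carry a price that goes unseen while it is delivering a larger benefit. Once the problem has gone, the price shows up as an unexplained shortfall.

B2 is there to counter the response to double-stranded RNA from opposing transcripts. Your intron heads that off by terminating the GFP transcript, which also means that well-transfected producers should be nearly dark. With nothing to rescue, B2 can pull titer down. It may bind the genome and hamper packaging, though that is unproven. Both observations could thus follow from an excellent transfection, and you could waste weeks remaking buffers.

Leave B2 out of this vector's mix. Titer on mouse cells, choose wells under 20% positive, and calculate TU/mL as positive fraction × cells seeded ÷ mL of supernatant. Roughly one to a few million is a reasonable expectation. Positive cells should be as bright as those given an intron-free vector, indicating that splicing has restored expression in those cells. If the number is still low, suspect missplicing from sites on either side of the packaging signal. Re-entry into producers would join the suspects only if you switched to an envelope such as VSV-G.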